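## What happens

When length-variable ribosomal RNA and morphology are combined under direct optimization, changing the morphological matrix can change both the tree and the implied sequence alignment. In arachnids and their relatives, a clade joining whole orders, strongly supported by structurally aligned sequences, can survive with one matrix and vanish with another, even under equal costs.

Your best bet is to fix the sites that secondary structure aligns and optimize only ambiguous regions. Under equal costs, expect relationships among orders to be more stable across matrices. Molecular searches also run roughly nine times faster. This is not a like-for-like test of fixing sites, because fragment boundaries and helix handling change too and could contribute.

The likely reason for the instability is that alignment and tree are chosen together, letting nucleotides shift to accommodate morphology. Alternatively, freely aligned sequences may support the clade so weakly that morphology simply outvotes them.

## How far it holds

This holds for chelicerate SSU and LSU D3 rRNA under parsimony in POY 4.0. Stability does not establish accuracy, structural misalignments become fixed, and costs still matter. Unconstrained optimization remains reasonable for molecules alone under equal costs, where both approaches give largely the same relationships among orders.

Before relying on constraints in other taxa or genes, run the combined search with and without them, and repeat with another morphological matrix. Treat clades that change with the matrix as unsettled.

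## What to do

Align sequences to structural templates, within groups and then across them. Fold unclear regions with Mfold, infer consensus structures with RNAalifold, and confirm stems by compensatory substitutions. Load confident regions as prealigned, with equal costs and gaps as a fifth state. Load each ambiguous region as a separate unaligned fragment, merging variable stem tips with their loops.

Separate non-homologous helices into different fragments, code helix presence as one character, and exclude nucleotides of novel helices. This helix handling and the following weighting and support choices are workable, though not shown to be better than alternatives.

Give morphology a weight of one under equal costs. For other schemes, vary costs only in ambiguous regions, and weight morphology by the molecular tree length under that scheme divided by its length under equal costs. Choose the scheme minimizing (combined length − sum of separate partition lengths) / combined length. Report Bremer support.

Analyze molecules and morphology separately to reveal clades lost on combining them. Do not prefer unconstrained trees for being slightly shorter, since freer alignment lowers cost. By default, report the structure-constrained combined tree.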